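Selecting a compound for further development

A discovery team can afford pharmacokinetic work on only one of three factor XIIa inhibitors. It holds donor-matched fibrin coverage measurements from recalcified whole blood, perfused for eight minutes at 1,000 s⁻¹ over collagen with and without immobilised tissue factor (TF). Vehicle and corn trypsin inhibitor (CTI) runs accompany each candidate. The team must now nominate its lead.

The natural first move is to rank percentage inhibition on collagen and penalise activity on TF as nonspecific. This could eliminate the best compound. Collagen alone produces little fibrin in so short a run, making percentages unreliable. Immobilised TF produces more, and a substantial part can still require factor XIIa.

Base the nomination primarily on collagen/TF. First verify that vehicle fibrin accumulated mainly between four and eight minutes and that CTI reduced it. This verification is essential because findings differ among laboratories. If CTI was ineffective, retitrate TF and repeat before ranking anything.

Next, calculate Δ = vehicle coverage − inhibited coverage for every donor, compound and surface. Favour candidates with a consistently large Δ on collagen/TF at relevant concentrations. Present Δ(with TF) − Δ(without TF) alongside both baselines, since the low collagen baseline may explain some of the contrast.

Assess selectivity separately, for example against purified thrombin and factor Xa. Reduced fibrin on a TF spot is insufficient grounds for rejecting a candidate.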